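# Batch elution of antibody from concentrated MEP particles

When rabbit serum antibody is batch eluted from non-porous magnetic particles carrying 4-mercaptoethylpyridine (MEP), release depends strongly on acetate strength and particle concentration. At about 20 mg/mL particles, the usual eluent, 50 mM acetate at pH 4, releases under a fifth of the bound antibody in one step. With 0.5 M acetate, expect about three-quarters, while purity falls from over 90% to about 75%. Results differ between labs, so check this on your own material as described below.

The obvious response to poor recovery is to lower the pH. Expect no gain from 50 mM acetate at pH 3.5 or 100 mM citrate at pH 3–3.5, though this rests on bench experience.

Why stronger acetate works has not been shown. Salt may weaken binding, or weak buffer may leave the slurry above pH 4, in which case titrating it might also work.

## Procedure

1. For a workable loading method, mix clarified 10% (v/v) antiserum with about 25 mg/mL particles in 50 mM Tris-HCl, pH 8, for ten minutes at room temperature. Leave out added salt, since additions up to 150 mM reduce binding. Wash once for 30 seconds in the same buffer.
2. Prepare 0.5 M acetate from roughly 0.08 M sodium acetate and 0.42 M acetic acid, and adjust to pH 4. Going to 1 M releases more, but elution then adds no purification, and a precipitate forms in eluates after freezing and thawing.
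3. Resuspend the particles in 0.5 M acetate at about 20 mg/mL, shake for ten minutes and collect the eluate. Accept the dilution, because at 60 mg/mL about half the antibody stays bound after one elution.
4. Elute again. With clarified feed on a magnetic rack, this brings total release to about 90% at the same purity.
5. Measure recovery with an antibody-specific assay, because stronger acetate also releases more albumin.

## Where this applies

Weak buffer remains right when purity matters more than yield. It can also release about two-thirds from more dilute, heavily loaded particles, at around 7 mg/mL with a 30-minute elution. The benefit of stronger acetate is not established for human or monoclonal antibodies, porous beads or columns.

## Check and decide

Elute equal aliquots at your working concentration with 50 mM and 0.5 M acetate, pH 4. Measure antibody, purity and eluate pH. If 50 mM suffices, keep it. Otherwise, use 0.5 M, or try titrating the weak slurry if well above pH 4. If both fail, dilute and resuspend thoroughly. If you cannot test, elute twice with 0.5 M.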